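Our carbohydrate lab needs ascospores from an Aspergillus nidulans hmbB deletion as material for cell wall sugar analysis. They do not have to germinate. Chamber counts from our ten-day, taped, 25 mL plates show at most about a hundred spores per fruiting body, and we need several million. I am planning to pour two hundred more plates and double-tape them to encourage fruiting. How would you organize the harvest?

Extra tape is unlikely to help, as this strain stays nearly barren on sealed plates and on ordinary unsealed ones. Use 40–45 mL of complete medium in each 9 cm dish, with the lid simply resting on top. Pick the few large cleistothecia around the colony rim after four to six weeks, when each should hold roughly ten thousand to a hundred thousand spores. Viability dwindles to nothing over that period, so record harvest age with your chemistry. The recipe has had little testing, so count a pilot batch before scaling up.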